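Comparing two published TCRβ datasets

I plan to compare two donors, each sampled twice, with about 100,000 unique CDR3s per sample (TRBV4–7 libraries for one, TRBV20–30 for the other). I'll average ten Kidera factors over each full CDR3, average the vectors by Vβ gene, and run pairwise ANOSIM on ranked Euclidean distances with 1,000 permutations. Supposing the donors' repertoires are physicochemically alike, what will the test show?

The first few residues of a full CDR3 are encoded by the Vβ gene. TRBV4–7 sequences mostly begin CASS, whereas TRBV20–30 includes starts such as CSAR, CSV, CATS and CAWS. Averaging many sequences per gene removes most of the random junctional variation but preserves these germline signatures.

Could that alone separate your donors? Two or three changed residues in roughly fourteen will shift the mean Kidera vector well beyond the sampling error of thousands of sequences. Shared genes would balance this out, but your donors have none in common.

ANOSIM will therefore probably give a positive R and a significant p-value between donors even if their repertoires are alike, with R near zero between samples from the same donor. Donor and Vβ set are completely confounded, and permutation cannot separate them.

To compare the people, use libraries covering the same Vβ genes and compare gene by gene. Trimming the germline-encoded ends would reduce the bias in your existing data, although Vβ-linked differences in selection could remain.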